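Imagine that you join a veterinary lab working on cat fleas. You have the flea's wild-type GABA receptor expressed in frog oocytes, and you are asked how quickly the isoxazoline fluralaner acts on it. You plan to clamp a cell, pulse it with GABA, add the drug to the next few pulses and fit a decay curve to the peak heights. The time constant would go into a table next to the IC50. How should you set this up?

Before you fit a decay, find out whether the peaks only go down. A related drug, lotilaner, gives us reason to ask. Put 100 nM of it with 1 μM GABA onto fresh wild-type fruit fly RDLac receptors, and the first peak grows by around 30% on average. The second is around 30% below control. Fipronil inhibits from pulse one, yet after preincubation the two have much the same IC50. So potency won't warn you, and a curve forced to fall from baseline would treat the rise as error.

We can't say that this carries over to fluralaner or to fleas. Here is how you find out.

First, take cells that have never met the drug, and choose a GABA concentration near EC10 or lower to limit desensitization. Borrow the fly settings as a starting point: −80 mV, with five 30-second pulses at one-minute intervals. You want the last responses steady and easy to measure.

Second, deliver drug and GABA together for at least two pulses, with no soak beforehand. You might start at 100 nM. Measure each peak and each current at 30 seconds against that same cell's fifth baseline pulse.

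Third, run controls in other cells, at 100 nM each. Fipronil should inhibit the first pulse. An inactive enantiomer of known chiral purity should average within about 10% of baseline. Stay with wild-type receptors, because on resistant A301S/T350M fly receptors fipronil hardly alters the first peak.

Fourth, and this matters most, average first pulses with first pulses and second with second, over about ten cells.

Now you can decide. If the first peak is no larger than with the inactive control and later ones shrink, treat it as ordinary onset of block and fit your decay. If it rises before inhibition appears, analyze it separately and give it its own column beside the IC50.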